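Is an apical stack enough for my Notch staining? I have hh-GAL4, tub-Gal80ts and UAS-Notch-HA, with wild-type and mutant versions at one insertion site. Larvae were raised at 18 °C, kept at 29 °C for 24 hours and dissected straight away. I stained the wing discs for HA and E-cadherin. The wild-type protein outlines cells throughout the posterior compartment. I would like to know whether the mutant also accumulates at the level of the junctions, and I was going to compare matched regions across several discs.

Yes, that comparison suits your question. Apical imaging becomes misleading after a very brief release from Gal80ts. At around two hours, tagged Notch can already be present, but only in scattered single cells, where it sits in endoplasmic reticulum puncta around the nucleus. Those samples need a cell-by-cell search through the whole epithelium, and they can be used to start a pulse-chase.

Your larvae spent 24 hours at 29 °C. That is well past the sparse onset, and longer than the roughly 14 hours after which the subapical honeycomb can be seen. The protein has had ample time to arrive, and you are asking where it accumulates.

Go ahead with stacks spanning the apical surface and junctions, using E-cadherin to choose equivalent planes. Stain both genotypes together and keep the acquisition settings identical and below saturation. Subtract anterior background from the junctional HA signal in matched posterior regions, and treat each disc as one replicate. Report the result as junctional accumulation, since it does not measure the speed of delivery.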